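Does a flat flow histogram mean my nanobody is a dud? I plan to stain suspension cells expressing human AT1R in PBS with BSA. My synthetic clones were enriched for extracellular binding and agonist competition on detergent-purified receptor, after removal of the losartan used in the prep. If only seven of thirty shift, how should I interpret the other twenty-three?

They are unresolved, because some clones selected this way bind the cell surface only with a particular antagonist present. Restain at 250 nM with no ligand, losartan itself, two other antagonists and agonist. An analog cannot stand in for losartan, and some clones need a drug they never saw. Preload cells with 10 µM ligand for 30 minutes at 4 °C, then maintain 5 µM through staining, washing and resuspension. Gate on receptor expression and compare with ligand-matched, receptor-negative cells. Keep anything specific in any condition, and leave the rest unassigned.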